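Incubations in labelled water are meant to measure how microbes discriminate between oxygen isotopes while converting nitrogen. The fitted values should be independent of label strength, but can drift with it, probably because the model misses some oxygen exchange.

Neutron scattering measures the interface between finely mixed oil and water. With sugar surfactants, a model allowing only one boundary can exaggerate its area, probably by absorbing an extra layer's signal. Both estimates appear to inherit errors from a prescribed form.

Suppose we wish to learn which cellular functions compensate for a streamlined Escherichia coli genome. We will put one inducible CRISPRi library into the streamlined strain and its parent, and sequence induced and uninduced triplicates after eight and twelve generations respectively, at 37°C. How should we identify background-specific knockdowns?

Unequal durations invite us to prescribe a form too, with log depletion proportional to generations. Any curvature corresponds to the missing exchange or layer, and would probably be reported as genetic interaction. Plateaus would invent dependencies in the streamlined strain, and lag in the parent.

Here the library lets us measure the form. Plot parental against streamlined log2 fold changes, and accept linear scaling only for a straight slope of 1.5. Otherwise, obtain each knockdown's doublings by adding culture generations to its log2 fold change. Apply cyclic LOESS across all induced samples, assuming most guides behave alike in both backgrounds. Return the aligned values to counts, retain the uninduced counts, and test the background-by-induction interaction.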